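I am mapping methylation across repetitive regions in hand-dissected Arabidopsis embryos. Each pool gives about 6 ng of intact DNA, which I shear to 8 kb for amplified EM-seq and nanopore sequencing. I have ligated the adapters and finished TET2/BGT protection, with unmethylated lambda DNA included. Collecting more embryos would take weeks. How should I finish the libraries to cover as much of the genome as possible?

The usual next step is denaturation in 20% formamide at 85 °C, but with scarce, long DNA it tends to give low yields and many duplicates. Heat probably breaks some strands, and a single break between adapters prevents amplification. Extra PCR only copies the survivors.

Let formamide do more of the melting:

1. Bead-purify the protected DNA and elute in 6.6 µL.
2. Add 13.4 µL formamide, making about 67%.
3. Heat at 80 °C for 10 minutes and chill immediately.
4. Add deamination reagents directly, to 100 µL. APOBEC tolerates the resulting 13.4% formamide without a cleanup.
5. After deamination, purify, amplify with a uracil-tolerant, long-range polymerase such as KOD One, and remove short products with 0.82–0.9 volumes of ProNex beads.

Judge conversion from your lambda DNA, since plants have real non-CpG methylation. Evidence for improved complexity is limited, so if you can spare a pool, split it between both denaturation conditions. Use equal PCR cycles, then compare yield and, at matched depth, duplicates and coverage.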